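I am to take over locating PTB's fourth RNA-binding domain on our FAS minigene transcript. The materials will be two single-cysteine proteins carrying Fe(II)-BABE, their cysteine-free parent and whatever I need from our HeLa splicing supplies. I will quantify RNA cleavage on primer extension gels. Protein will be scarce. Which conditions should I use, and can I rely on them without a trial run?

I should compare purified components with reactions containing 9% HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate before committing most of my protein.

I can rely on the chemistry working in that mixture, because PTB cuts FAS RNA specifically there. Leaving extract out to protect the reaction would discard a usable option. I can also take 33 µL reactions with 0.1 µM RNA and 1.2 µM conjugate as workable, though not necessarily optimal. The same goes for cleaving for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% peroxide.

I can't bank on the reported improvement over background, which is thinly documented and of unknown size. My own variants also need an activity check, and their cuts should fall when I mutate the domain or its site.

Both conditions will get equal RNA and conjugate, and each will get mock-conjugated parent protein as its control. I'll normalize to invariant bands and divide by that control. Reproducibly better contrast means I use extract, and a tie means purified components will do.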